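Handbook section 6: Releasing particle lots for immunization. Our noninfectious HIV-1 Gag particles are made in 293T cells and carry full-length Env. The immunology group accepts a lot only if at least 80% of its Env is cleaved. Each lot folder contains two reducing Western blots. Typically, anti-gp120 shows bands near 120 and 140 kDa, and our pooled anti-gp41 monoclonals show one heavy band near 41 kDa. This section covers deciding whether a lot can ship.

1. Provisionally count the 140 kDa band as uncleaved gp160. Precursor can migrate there, and pooled antibodies can miss it while staining free gp41 heavily. Counting it as gp120 could pass a failing lot.
2. Probe a parallel blot with 2F5 at 2 µg/ml, after confirming that your Env carries its epitope in the membrane-proximal external region (MPER). Even faint specific staining of the upper band, with none of the lower, supports precursor.
3. Include Env-free particles to establish specificity and a comparable amount of known gp160, because a blank means nothing unless that control stains.
4. Digest denatured, reduced sample completely with PNGase F and probe with anti-gp120. Glycoforms converge near 60 kDa, whereas precursor leaves a product near 90 kDa. Preferential GNA lectin binding to the undigested upper band adds support.
5. Once the bands are assigned, compare lower/(lower + upper) with 0.80, using unsaturated, background-subtracted anti-gp120 signals. Hold borderline lots, because transfer, antibody binding and shedding affect this estimate.

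Repeat the checks for each new Env, since the evidence for this antibody blind spot is narrow.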